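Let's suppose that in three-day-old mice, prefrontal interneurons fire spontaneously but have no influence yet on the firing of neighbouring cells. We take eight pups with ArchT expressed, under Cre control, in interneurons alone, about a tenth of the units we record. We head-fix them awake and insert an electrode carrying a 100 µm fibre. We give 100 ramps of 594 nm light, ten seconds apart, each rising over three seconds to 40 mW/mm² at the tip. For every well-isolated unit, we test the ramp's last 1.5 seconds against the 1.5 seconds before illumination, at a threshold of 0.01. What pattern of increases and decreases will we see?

I'm borrowing a method developed in adult brain, so what does it rely on? Chloride-based silencing depends on ion gradients that are immature in pups, but ArchT pumps protons outward and should hyperpolarise these cells regardless.

Could the light itself change firing? A 100 µm fibre has an area of about 0.008 mm², so the peak output is only 0.3 mW. I'd estimate warming of roughly a tenth of a degree or less, even allowing for weaker neonatal perfusion. Shifting many units detectably would probably take nearer a degree, so I can dismiss that.

The test also needs spikes to remove, and neonatal firing is sparse and bursty. I have 150 seconds of baseline per unit, giving roughly 75 spikes at 0.5 Hz but only 15 at 0.1 Hz. Strong silencing should show in the former and may be missed in the latter.

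I therefore expect decreases in up to about a tenth of units, probably somewhat fewer, representing the active, well-illuminated interneurons. Since they don't yet influence their neighbours, there will be no disinhibition. The other units should stay unchanged apart from about 1% false positives, split between directions, leaving increases at chance level.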